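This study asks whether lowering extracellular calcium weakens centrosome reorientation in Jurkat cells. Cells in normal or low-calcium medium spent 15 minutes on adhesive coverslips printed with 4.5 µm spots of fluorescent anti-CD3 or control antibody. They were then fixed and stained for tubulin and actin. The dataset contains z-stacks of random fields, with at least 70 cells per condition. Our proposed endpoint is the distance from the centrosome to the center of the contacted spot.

We will retain this endpoint. Distance becomes ambiguous when anti-CD3 is carried on small beads, which Jurkat cells can engulf and bring near the centrosome without a surface synapse. Our spots are printed on flat glass, leaving no particle to swallow.

We will measure every cell contacting a spot and set the cutoff from the control-antibody distribution. In xz and yz views, a polarized centrosome must be centered over the contact and at the glass. We will compare polarized fractions between media and also report centrosome height relative to cell height, because spreading flattens cells.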